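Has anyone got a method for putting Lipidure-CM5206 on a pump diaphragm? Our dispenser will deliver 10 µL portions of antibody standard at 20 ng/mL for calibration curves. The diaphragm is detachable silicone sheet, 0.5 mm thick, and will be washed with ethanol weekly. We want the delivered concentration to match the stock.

Best answer: Think about whether the polymer will end up in the elastomer or merely on it. A carrier that swells the surface probably leaves chains partly buried, and thus harder to dislodge. Without that hold, your diaphragm could strip antibody from the standards, lowering the curve and inflating your unknowns.

PDMS channels coated from plain ethanol can remain about as protein-hungry as uncoated ones. What resists ethanol washing there is 0.5 wt% Lipidure applied in ethanol/chloroform, 1:9 by volume. Commercial sheet is a close relative, so try that, but treat it as unproven.

In a hood, dissolve 71 mg per 10 mL of mixed solvent and briefly wet a detached spare. Dry it to steady weight and its original dimensions. Confirm that it still pumps 10 µL, then compare dispensed antibody with the stock, before and after an ethanol wash.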